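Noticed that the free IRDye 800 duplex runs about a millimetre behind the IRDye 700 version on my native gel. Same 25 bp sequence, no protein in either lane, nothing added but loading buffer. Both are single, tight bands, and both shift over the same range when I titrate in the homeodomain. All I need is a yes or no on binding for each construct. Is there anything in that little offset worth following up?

No, that offset is almost certainly just the dyes. IRDye 700 and 800 differ in size and structure, which is enough to change the mobility of a 25 bp duplex slightly.

Single, tight bands suggest that both probes are intact and properly annealed, and shifting over the same protein range indicates that neither label is appreciably affecting binding relative to the other.

Go ahead and score each construct against a protein-free lane containing the same labelled probe on the same gel. Include your working homeodomain as a positive control so that a negative is easier to trust. If you ever mix the two probes in one lane, expect slightly separated colours in the overlay.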